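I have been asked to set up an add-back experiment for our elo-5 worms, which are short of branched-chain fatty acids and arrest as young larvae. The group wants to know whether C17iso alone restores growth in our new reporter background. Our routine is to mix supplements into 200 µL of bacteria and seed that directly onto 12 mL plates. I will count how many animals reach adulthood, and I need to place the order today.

I should order C17iso as the high-purity methyl ester. The free acid is the natural thing to search for in a catalog, but with our seeding routine a free acid can miss a rescue that its ester would reveal, possibly because less gets into the animal. Arrested larvae would then tell me nothing about whether C17iso is sufficient. A salt probably would not help, because buffer makes it equivalent to the acid.

A workable dose for this ester is 100 µM. I will make a 100 mM stock in ethanol and freeze it under inert gas. The volume I need is 100 µM × 12 mL ÷ 100 mM, or 12 µL per plate. That calculation uses the agar volume, since using my 200 µL of bacteria would leave me sixtyfold short. The stock goes into the food at the last moment, and control food gets 12 µL of ethanol.

I do not know that free C17iso would fail in our strain, and would need parallel plates to claim that. If growth stays blocked on the ester, I will vary the dose and assay washed larvae for C17iso.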